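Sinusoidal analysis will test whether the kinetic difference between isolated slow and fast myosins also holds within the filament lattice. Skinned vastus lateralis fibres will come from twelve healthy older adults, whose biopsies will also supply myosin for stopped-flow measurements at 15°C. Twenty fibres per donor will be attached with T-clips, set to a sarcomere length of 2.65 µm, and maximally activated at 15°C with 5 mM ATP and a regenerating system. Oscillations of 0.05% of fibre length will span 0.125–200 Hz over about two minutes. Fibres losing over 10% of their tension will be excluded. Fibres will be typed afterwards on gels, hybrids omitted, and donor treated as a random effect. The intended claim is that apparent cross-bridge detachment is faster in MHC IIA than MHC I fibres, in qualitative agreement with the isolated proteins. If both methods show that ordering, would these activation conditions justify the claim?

A cross-bridge detaches after releasing ADP and binding ATP, so I need the fibres to differ because of their myosins rather than their nucleotide supply. ATP binding to actomyosin runs at roughly a million per molar per second. At 5 mM, the wait for ATP is a millisecond or less, short beside attachments lasting tens of milliseconds or more at 15°C. The measured rate should mainly reflect the steps around ADP release, where slow and fast isoforms are expected to differ.

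Does the centre of the fibre see the same solution? Taking a generous consumption of 0.2 mM per second, a radius of 40 µm and a diffusion coefficient of 150 square micrometres per second, I get a drop of about 0.5 mM from surface to core. Plenty of ATP remains even before regeneration, which also removes the ADP that would slow detachment. Any remaining ADP would build up more in fast fibres, tending to narrow the difference. Phosphate will accumulate somewhat too, but it chiefly affects force generation, and I doubt so small a difference could create the ordering in detachment.

The sweep corresponds to rate constants from about 0.8 to 1,250 per second, which should bracket apparent detachment in both types. Its amplitude is about 0.7 nm per half sarcomere, well below a working stroke, so the response should be close to linear. Two minutes of activation is tolerable at this temperature, and the tension criterion removes fibres that deteriorate. Hybrids are common in older muscle, but 240 fibres leave room for omitting them, and the donor effect keeps fibres from being counted as independent people.

Myosin in the lattice bears strain, so I would not expect its rates, or even their ratio, to equal those in solution. The claim asks only for the same ordering, from the same biopsies at the same temperature. If both methods clearly show it, I would make that claim with confidence and leave the activation conditions as they are.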